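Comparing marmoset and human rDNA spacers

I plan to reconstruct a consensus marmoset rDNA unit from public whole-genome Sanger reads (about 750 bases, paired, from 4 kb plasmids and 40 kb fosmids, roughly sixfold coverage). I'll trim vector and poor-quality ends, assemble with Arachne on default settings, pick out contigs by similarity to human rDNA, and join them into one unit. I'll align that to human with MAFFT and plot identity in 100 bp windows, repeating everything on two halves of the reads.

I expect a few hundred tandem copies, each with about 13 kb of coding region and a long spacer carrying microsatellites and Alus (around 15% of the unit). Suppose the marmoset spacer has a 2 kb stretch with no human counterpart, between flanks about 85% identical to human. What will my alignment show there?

Sixfold coverage of a few hundred copies gives roughly 1,000- to 2,000-fold coverage of the unit, so reads will not run short, even in each half. Such depth can trigger an assembler's repeat filters and fragment the contigs. That would be evident as a failure to close the unit, remedied by subsampling, and would be unlikely to produce a clean 2 kb deletion.

Selection by human similarity could lose the stretch only if it sat on a contig of its own. Flanks at 85% identity are easily recognised, and selection keeps whole contigs. The stretch is only about three reads long, while 4 kb plasmids span it, so hundreds of pairs tie it to its flanks.

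Alus could cause false joins, but at roughly 300 bases they are shorter than the reads, and true rDNA links outnumber those from any single outside locus by hundreds to one.

The alignment should therefore show about 2 kb of marmoset sequence opposite a gap in human, between flanks near 85% identity, in both halves. About twenty non-overlapping windows will read zero or blank, depending on gap scoring, perhaps with ragged edges. Plotting in alignment or marmoset coordinates keeps the stretch visible, whereas human coordinates collapse it to a point.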